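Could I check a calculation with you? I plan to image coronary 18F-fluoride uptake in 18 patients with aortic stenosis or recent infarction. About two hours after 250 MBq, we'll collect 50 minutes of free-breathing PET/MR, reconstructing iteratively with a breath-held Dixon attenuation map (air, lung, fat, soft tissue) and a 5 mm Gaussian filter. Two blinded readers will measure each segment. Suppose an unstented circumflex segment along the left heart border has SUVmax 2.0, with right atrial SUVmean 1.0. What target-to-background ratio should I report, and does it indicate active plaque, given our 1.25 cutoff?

The division gives me 2.0, but I want to know what each step has done to the numerator. Fluoride also labels bone and calcifying valve tissue, so mitral annular uptake could be mistaken for circumflex uptake, although careful localisation should usually separate them. The two-hour wait clears the blood pool as intended. The 5 mm filter dilutes a small plaque's signal, so it is unlikely to create a hot spot.

The breath-hold does more than its intended job. It fixes the heart and lung in one position, while the PET averages 50 minutes of breathing. Along the left heart border, tissue that is mostly lung during acquisition can be labelled soft tissue and have its counts overcorrected, producing a bright rim or focus just where this artery runs. The opposite mismatch suppresses uptake. A region inside the right atrium is much less affected, so the ratio doesn't cancel the error, and both readers will see the same artefact.

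Could it be large enough? Turning 1.25 into 2.0 takes 60% inflation. Soft tissue and lung differ in attenuation by roughly 0.07 per centimetre, so crossing a centimetre of mismatch adds little. However, photon paths running along the border may cross five centimetres or more, giving roughly 40% or greater overcorrection on those paths. Reconstruction concentrates the error near the mismatch, and SUVmax selects its brightest voxel. That puts an artefact within reach of this reading.

I would record 2.0 as a nominal ratio, flagged for possible attenuation mismatch, and would not call it active plaque on this reconstruction. Overlay the Dixon map on the uncorrected PET, look for uptake tracking the lung boundary, and reconstruct with a free-breathing map, such as one from a radial gradient echo added to the protocol now. A discrete focus that stays on the artery and above 1.25 would then count as positive.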